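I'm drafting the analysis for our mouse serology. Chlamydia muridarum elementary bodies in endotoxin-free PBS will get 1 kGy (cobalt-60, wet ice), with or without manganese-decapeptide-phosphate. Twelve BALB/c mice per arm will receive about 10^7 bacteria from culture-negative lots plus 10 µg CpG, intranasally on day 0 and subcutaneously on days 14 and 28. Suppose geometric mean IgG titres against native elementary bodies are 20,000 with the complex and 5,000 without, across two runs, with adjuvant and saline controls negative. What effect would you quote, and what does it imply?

The antigen starts as a suspension of elementary bodies and can be lost to tube walls, clumps or wash supernatants before reaching a mouse. Unequal recovery could therefore mimic better antigen quality, particularly as inclusion counts cannot confirm the dose after irradiation. However, boosted titres usually rise less than proportionally with dose, so explaining the whole gap would probably take a fourfold or greater loss from one arm. That is unlikely with identically handled aliquots, and a particle count would check it.

Manganese may also travel into the mouse, where it can act as an adjuvant. Assuming a roughly millimolar complex and tens of microlitres carried over, each dose would contain a few micrograms at most, and less after washing. Alongside whole bacteria and 10 µg CpG, that is unlikely to dominate.

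Finally, antibodies raised against oxidised or unfolded proteins may bind native elementary bodies poorly and be washed off the assay plate. The titre thus omits part of the total response, but appropriately so, since recognition of the native organism is what matters here.

The effect to quote is a fourfold higher geometric mean IgG titre with the complex (20,000 versus 5,000, or two doubling dilutions), with a 95% confidence interval calculated from individual log titres, allowing for run. Irradiation with the complex yields a better immunogen for IgG against native elementary bodies, consistent with protection of surface epitopes from oxidation. Showing that mechanism directly, or claiming neutralisation or protection from infection, requires separate measurements.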